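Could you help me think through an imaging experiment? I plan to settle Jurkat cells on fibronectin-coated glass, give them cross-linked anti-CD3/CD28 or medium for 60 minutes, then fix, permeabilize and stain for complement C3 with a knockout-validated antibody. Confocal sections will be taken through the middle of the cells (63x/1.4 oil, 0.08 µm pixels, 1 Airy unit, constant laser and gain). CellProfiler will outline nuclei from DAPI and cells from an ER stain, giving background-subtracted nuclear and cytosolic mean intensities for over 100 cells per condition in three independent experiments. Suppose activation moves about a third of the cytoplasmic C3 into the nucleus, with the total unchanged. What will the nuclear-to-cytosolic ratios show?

If this experiment missed a real shift despite good controls, I would look first at the compartment masks, which antibody validation cannot check. Jurkat cells have a thin cytoplasmic rim, so blur and boundary errors mix the two signals. However, that rim is roughly 1 to 2 µm wide, against lateral resolution of about 0.25 µm, and a central section under a micron thick sits well inside the nucleus. Mixing should soften the difference, but would have to be nearly complete to erase it.

The other candidate is shape change on activation, since the ER outline could shift or take in more empty background. That would alter the cytosolic mean without any C3 moving. To cancel your effect, though, it would need to inflate that mean about twofold. Mean intensities through the cell body are unlikely to change that much, and you can check by inspecting the masks and trimming a few pixels either side of the nuclear boundary.

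You should see a clearly higher nuclear-to-cytosolic ratio after activation. The cytosolic mean falls to about two thirds, which alone raises the ratio 1.5-fold, and the nuclear gain adds to that. As a rough illustration, with equal compartment volumes, a starting ratio of 0.5 becomes 1.25, and a ratio of 1 becomes 2. The measured rise will probably be a little smaller because of blur, but should be readily detectable with your design.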